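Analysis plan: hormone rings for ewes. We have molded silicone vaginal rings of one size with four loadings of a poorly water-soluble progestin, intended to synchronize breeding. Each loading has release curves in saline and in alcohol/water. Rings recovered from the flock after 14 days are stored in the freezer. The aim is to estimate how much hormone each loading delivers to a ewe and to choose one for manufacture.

Assay the recovered rings and calculate delivery at every loading as initial minus residual drug. Scant vaginal fluid may saturate despite continuing absorption, so delivery can plateau while alcohol/water release keeps rising. Overlapping saline curves are only a warning, since vessels can saturate when animals do not.

For each loading separately, take its fitted alcohol/water curve P(t) and solve P(14/(1 + γ)) = mean delivered mass for the slowing factor γ. A shared factor would hide any plateau. Evidence comes from one human product, so confirm that two loadings deliver similar masses in ewes before declaring a ceiling.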